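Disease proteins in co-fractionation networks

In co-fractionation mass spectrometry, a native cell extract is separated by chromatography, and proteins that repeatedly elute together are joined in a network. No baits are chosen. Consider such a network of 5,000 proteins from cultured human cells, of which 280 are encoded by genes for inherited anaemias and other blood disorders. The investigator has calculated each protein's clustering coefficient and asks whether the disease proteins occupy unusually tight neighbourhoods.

These data arise from the way proteins do their jobs. Ribosomal subunits travel together and form dense neighbourhoods, while many metabolic enzymes travel with few companions. Blood disorders strike particular processes, so their proteins inherit the topology of those processes. Bait-free measurement leaves this intact, and controls of equal degree can still do entirely different jobs. The comparison therefore needs non-disease proteins with the same mixture of functions.

Begin with Gene Ontology biological process annotations and their ancestors. Remove electronic annotations and those inferred from physical interactions, which would be circular. Keep terms that annotate at least n genes while each child annotates fewer. Start at n = 500 and adjust to obtain several dozen terms. Analyse only annotated network genes, and bar these and related disease genes from the control pool.

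Because one gene carries several terms, filling a quota for one term disturbs the others. Match the whole set at once. Draw a random set S as large as the disease set D, and calculate Σₜ(Dₜ − Sₜ)² from the numbers of genes carrying each term t. Propose exchanging a random member for a random pool gene outside S, and accept only if this distance falls. Stop at zero or after 100,000 proposals, confirming a plateau. Restart independently for 1,000 sets, and draw unmatched sets from the same pool.

Verify that matching greatly reduces the distance, reproduces the mean number of terms per gene, and does not yield nearly identical sets. Repeat with finer terms. Plot disease clustering quantiles against both controls across the interquartile range. At each quartile, p is the fraction of sets at least as extreme.

Report both comparisons. A vanishing difference is consistent with functional composition. A persistent one exceeds the annotated functions without proving causation. Experience comes mainly from broad disease sets, so measure the effect for this group, remembering that unannotated genes and gene-specific study bias remain unaddressed.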